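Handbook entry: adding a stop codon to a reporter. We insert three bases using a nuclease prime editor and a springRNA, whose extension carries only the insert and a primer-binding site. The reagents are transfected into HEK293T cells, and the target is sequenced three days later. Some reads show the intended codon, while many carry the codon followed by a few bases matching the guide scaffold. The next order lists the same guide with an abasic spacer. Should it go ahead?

Order the abasic springRNA as planned.

1. Confirm the host. In zebrafish embryos, the spacer suppresses scaffold copying without detectably adding exact insertions, so raising yield calls for a homology arm. These are cultured human cells, where the spacer can increase exact insertions.
2. Place the spacer between scaffold and template, so that reverse transcription stops at the end of the insert.
3. Transfect as usual, keeping the original guide as a control.
4. Report exact reads divided by all reads, since this shows how much usable product each guide makes.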